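Anyone modelling animal tracks would take two cleanly separated states, commuting and searching, as a sign of success. My reading says otherwise: meandering, broad searches get partly filed as commuting, so search time comes out short.

People calibrating voltage dyes are caught too. They compute voltages from assumed ion permeabilities, and overgenerous sodium and chloride values squeeze the scale, exaggerating the dye's sensitivity. In each case, a choice made beforehand quietly bends the estimate.

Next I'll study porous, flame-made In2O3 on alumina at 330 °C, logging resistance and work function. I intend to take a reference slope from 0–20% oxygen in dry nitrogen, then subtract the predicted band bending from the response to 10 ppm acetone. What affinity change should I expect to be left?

My advance choice is that oxygen leaves affinity alone. Any dipoles it creates are my misfiled meanders, and the slope is my dye sensitivity. Too little predicted band bending would leave a false affinity decrease, and too much a false increase. Unlike the dye users, I can't foresee which.

I have only grounds for suspicion with In2O3. But heated, flame-made, undoped γ-WO3 can give a non-monotonic oxygen relation, possibly through molecular adsorption, alongside a log-linear analyte response.

Before subtracting, I'll require both signals to rise reversibly with oxygen, and ln R to be straight against φ. I'll also expand acetone to 0.5–50 ppm at constant oxygen and fit ln(R/R_air) = Δφ/(mkT) separately. If oxygen fails, that slope will guide my interpretation, and I'll report affinity only as a range.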